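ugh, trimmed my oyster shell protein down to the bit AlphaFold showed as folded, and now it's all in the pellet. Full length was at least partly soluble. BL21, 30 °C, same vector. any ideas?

My bet is that you removed the parts keeping it soluble, since the disordered stretches of shell proteins are often highly charged. Restore the more charged flank, or fuse the domain to MBP or SUMO.

You may also have cut too close. Check the model for a clipped helix, exposed hydrophobic patch or lost cysteine partner, and add back 10 to 20 residues at each end. If it has predicted disulfides, try SHuffle cells or periplasmic export, as BL21 forms them poorly. If you cut off low-complexity repeats, check their alignment coverage: ColabFold's default search can leave them nearly unaligned and looking like coil. If it's thin, rerun with a Jackhmmer alignment, which may suggest a fold worth keeping.

Before recloning, run both constructs overnight at 16 to 18 °C with 0.1 mM IPTG and compare supernatants and pellets. If that rescues the short one, it was probably just being made too fast. Failing all that, refold from 8 M urea, or purify full length and trim it by limited proteolysis.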